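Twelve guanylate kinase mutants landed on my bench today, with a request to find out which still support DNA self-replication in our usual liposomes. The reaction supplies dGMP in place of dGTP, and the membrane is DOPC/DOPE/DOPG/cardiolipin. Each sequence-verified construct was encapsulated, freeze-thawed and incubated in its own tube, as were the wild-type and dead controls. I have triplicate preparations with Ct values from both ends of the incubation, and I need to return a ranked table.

Most people would first convert the Ct shifts into fold amplification and compare each mutant with the controls. Is there any reason for me to do otherwise?

There would be if different genotypes shared a suspension. Nucleotides made in active liposomes can feed inactive ones, charge notwithstanding, and make dead variants look functional. For a pooled selection, I would begin with roughly 30 mol% cholesterol and measure that feeding by combining separately made active and inactive liposomes.

But each of these constructs had its own tube. Any escaping nucleotide could only reach liposomes carrying the same gene or none, so no mutant could borrow another's activity. The ordinary comparison answers the question, and I need no new membrane or mixing experiment.

For each preparation, I will compute A = E^(Ct_start − Ct_end), taking the per-cycle factor E from the standard curve. I will average log A across the triplicates, show the spread, and rank the mutants alongside wild type. Those clearly above the dead control support replication under our conditions.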